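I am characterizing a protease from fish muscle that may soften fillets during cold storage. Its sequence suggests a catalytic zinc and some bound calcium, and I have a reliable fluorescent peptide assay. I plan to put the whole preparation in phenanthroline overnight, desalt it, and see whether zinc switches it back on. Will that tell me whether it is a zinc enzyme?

A rescue would be informative, but a failure would be ambiguous and could cost you the preparation. Many zinc proteases recover from phenanthroline. The collagenase T peptidase domain, however, can remain impaired with zinc, calcium or both, although it recovers from EDTA when both metals are supplied. Findings are mixed across labs and may not transfer to fish, so let a pilot decide.

Treat three small aliquots overnight at 4 °C with 10 mM EDTA, 10 mM phenanthroline or no chelator. Desalt, then test each with no metal, zinc, calcium and both. Reasonable starting points are 10 µM ZnCl₂ and 10 mM CaCl₂, but retitrate the zinc, because that amount suits Tricine buffer, which binds it.

Calculate recovery as the sample rate divided by the rate of the no-chelator aliquot given both metals. Choose the chelator that lowers activity and then allows the best recovery in independent repeats.

Plenty of activity may survive the night. A reproducible few-fold increase above that background is a useful result.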